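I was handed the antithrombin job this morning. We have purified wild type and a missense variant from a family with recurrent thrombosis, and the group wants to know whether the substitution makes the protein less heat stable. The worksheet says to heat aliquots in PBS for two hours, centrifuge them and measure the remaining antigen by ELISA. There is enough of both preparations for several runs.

What would I conclude if the curves matched? I could only say that the proteins behave alike in PBS. Antithrombin is made and works among abundant macromolecules, which favour self-association, so the worksheet could give me a false negative.

I therefore need four arms, with each protein in both plain and crowded buffer. I will add 25 μl of 1 mg/ml protein to 75 μl of either buffer or 40% (w/v) Ficoll 70, making the crowded tubes 30%. Triplicates will share one two-hour heating run across 37–70°C. Once they are cold, I will dilute them to equal, low Ficoll levels so that viscosity does not distort the spin.

After scaling each arm to its own 4°C control, I will fit midpoints and subtract wild type from variant. Is that gap more negative in Ficoll, allowing for its confidence interval? That is my real test.

I cannot predict the size, because there is very little precedent. If a gap appears, I will titrate Ficoll and try dextran and sucrose before crediting crowding.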